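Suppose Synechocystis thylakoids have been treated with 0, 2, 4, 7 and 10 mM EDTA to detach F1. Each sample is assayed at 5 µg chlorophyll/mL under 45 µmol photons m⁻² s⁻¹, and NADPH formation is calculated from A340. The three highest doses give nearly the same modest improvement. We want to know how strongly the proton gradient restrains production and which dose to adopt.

In limiting light, the rate at dose d is approximately v(d) = k × L(d) × U(d), where k is constant, L is light captured per chlorophyll, and U is the acceleration from uncoupling. With U(0) = 1, it follows that

v(d)/v(0) = U(d) × L(d)/L(0).

Reading this ratio as U assumes that L is constant. However, EDTA releases phycobilisomes too, lowering L without changing chlorophyll. If U reaches about two while L drops by a third, the observed gain is only about a third. The opposing trends flatten the curve.

To isolate U, we must therefore equalize L:

1. Wash all samples, including the zero dose, into 10 mM MgCl₂.
2. Per milliliter, mix membranes holding 5 µg chlorophyll with purified phycobilisomes holding about 18 µg phycocyanin and 9 µg allophycocyanin.
3. Leave for 20 minutes in darkness at room temperature, pellet, and assay.
4. Repeat with more phycobilisomes until v stops increasing.

The L terms now cancel. Choose a dose approaching the rate of reconstituted, unstripped membranes given 5 µM FCCP. Expect roughly a doubling, but let that control confirm it, since the estimate rests on one strain and irradiance.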